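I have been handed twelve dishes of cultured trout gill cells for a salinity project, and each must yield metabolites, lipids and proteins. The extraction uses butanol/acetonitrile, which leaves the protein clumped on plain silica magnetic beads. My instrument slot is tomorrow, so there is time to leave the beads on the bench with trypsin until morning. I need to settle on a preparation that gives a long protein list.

I should digest at 60 °C for 40 minutes, shaking, with heat-stable rapid trypsin in its own buffer at 1:10 enzyme:protein. For protein aggregated this way, I can expect roughly a quarter more identifications than from ordinary trypsin overnight at room temperature. The overnight digest may show fewer missed cleavages, but that figure ignores whatever stays on the beads. The evidence is narrow and may not carry over to fish cells, so I will try both on spare extract, about four equal aliquots each, and judge by proteins identified.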